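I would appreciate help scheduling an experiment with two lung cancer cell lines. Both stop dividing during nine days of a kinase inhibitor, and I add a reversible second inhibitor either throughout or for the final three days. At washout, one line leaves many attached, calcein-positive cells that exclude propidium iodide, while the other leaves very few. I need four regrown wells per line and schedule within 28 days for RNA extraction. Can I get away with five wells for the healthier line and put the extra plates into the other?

Do not allocate wells from those images. Calcein and dye exclusion show enzyme activity and intact membranes, which an arrested cell can keep without ever dividing again, even after a reversible inhibitor. A nearly empty well can refill from a few competent cells. Your healthier-looking line could recover less often, so measure how frequently wells regrow.

1. Pilot both lines on both schedules, with kinase-inhibitor-only controls. A dozen independently treated wells per condition, spread over separate runs, gives a rough start. Keep the schedules separate, since similar staining can conceal different recovery.
2. Match the vessel size and seeding density to the main experiment. Record absolute viable counts at washout, because ratios to each line's control hide differences in baseline survival.
3. Wash the wells, feed them drug-free medium, and image them weekly. Define recovery beforehand as sustained multiplication that gives enough cells for extraction by day 28.
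4. Estimate p as recovered wells divided by wells followed, and calculate a Wilson or exact binomial interval for each condition.
5. Choose the smallest n for which P[Binomial(n, p) ≥ 4] meets your required confidence. In a spreadsheet, this probability is 1 − BINOM.DIST(3, n, p, TRUE). If p were 0.25, you would need 25 wells for 90% confidence, whereas five would suffice at 0.9. Starting just 4/p wells at the low rate would succeed only a little more than half the time.
6. Repeat the calculation at the interval's lower limit to see your risk.
7. Check that controls regrow and that positive wells survive passage. Keep negative wells beyond the deadline, and record them as having no regrowth by the last day inspected.

The two probabilities above only illustrate the arithmetic. I have no dependable rate for your cells, and rates from other organisms or drugs should not be borrowed. The pilot matters more than any refinement of the calculation.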